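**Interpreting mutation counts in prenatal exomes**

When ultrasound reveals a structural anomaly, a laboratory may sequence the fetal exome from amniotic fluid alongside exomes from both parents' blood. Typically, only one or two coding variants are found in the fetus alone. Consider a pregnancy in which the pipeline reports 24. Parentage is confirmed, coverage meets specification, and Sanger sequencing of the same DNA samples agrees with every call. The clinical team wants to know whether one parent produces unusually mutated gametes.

The first task is to sort the variants by coordinate. A raised germline rate scatters mutations among chromosomes. A run of calls in neighbouring genes suggests instead that the fetus inherited a segment which most of one parent's blood cells have since deleted. Sanger sequencing cannot distinguish these explanations, because it examines the same depleted blood DNA.

Where there is such a run, count heterozygous and homozygous genotypes across the interval in each parent, and compare the ratio with exomes captured using the same kit. Use all covered polymorphic sites, since exome markers are sparse. The affected parent should show little heterozygosity and occasional reads matching the fetal alleles, so inspect rejected calls too. Depth may fall while still meeting specification, and it need not fall at all if the loss is copy-neutral. Finding the variants in another parental tissue resolves any doubt.

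Finally, exclude the interval and compare what remains with the exome expectation for the parents' ages. One or two remaining calls give no reason to suspect either parent's gametes.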